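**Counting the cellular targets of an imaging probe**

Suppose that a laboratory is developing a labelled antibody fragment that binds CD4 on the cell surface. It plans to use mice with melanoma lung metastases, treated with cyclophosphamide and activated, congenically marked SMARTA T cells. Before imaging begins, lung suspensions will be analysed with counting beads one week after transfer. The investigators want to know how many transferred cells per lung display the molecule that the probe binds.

The right gate depends on the population being asked about. When the aim is to count or profile every transferred cell in this model, a CD4 gate is misleading. A large fraction of donors lack CD4 at one week, and they differ in function from the rest, so the congenic marker has to define the population.

Here, the population of interest is defined by surface CD4 itself. A donor without it offers the probe no target, whatever the reason for its absence, and is correctly excluded.

The ordinary procedure therefore applies. Stain intact, unstimulated cells, gate live CD4-positive singlets, and select those bearing the donor marker, with untransferred mice as the negative control. Convert events to cells per lung using the beads and the fraction of the organ sampled. As with any surface antigen measured after digestion, compare enzyme-treated and untreated splenocytes to confirm that staining survives the preparation.

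The laboratory should use the CD4 gate and state its result as CD4-positive donor cells per lung.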